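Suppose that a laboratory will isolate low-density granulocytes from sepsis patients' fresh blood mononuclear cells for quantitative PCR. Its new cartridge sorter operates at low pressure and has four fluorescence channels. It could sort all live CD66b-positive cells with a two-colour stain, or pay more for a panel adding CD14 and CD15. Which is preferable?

Shear damage is the familiar objection to sorting granulocytes, but the low pressure largely answers it. The weaker point is letting one positive signal establish identity, since populations overlooked when a test was validated may also pass it. A diagnostic PCR for the fungus *Verticillium dahliae* misnames cultures in this way, through an unexplained cross-reaction with other species.

A CD66b-positive gate could be equally permissive, putting another lineage's RNA under the granulocyte name.

With magnetic selection in sepsis, CD66b-low CD14⁺ monocytic cells can accompany CD66b-high granulocytes, and both register as CD66b-positive. How many this sorter would collect depends on its sensitivity and gate, and needs measuring. Use the larger panel, set positivity with fluorescence-minus-one controls, and record the CD14⁺ share of CD66b-positive singlets. Collect only CD66b-high CD14⁻ cells, treating CD15 as supporting evidence.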